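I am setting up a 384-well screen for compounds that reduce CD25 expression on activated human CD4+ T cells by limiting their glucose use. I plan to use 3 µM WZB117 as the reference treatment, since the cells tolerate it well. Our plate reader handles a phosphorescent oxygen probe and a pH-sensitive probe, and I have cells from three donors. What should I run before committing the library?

Validate your reference first. WZB117 can slow these cells' respiration from 1 µM but needs around 100 µM to stop glycolysis, so tolerating 3 µM does not establish selectivity. Results differ between labs, so test yours.

Run vehicle and 1–100 µM with both probes in glucose-free, glutamine-containing medium. Read oxygen consumption before adding 1 g/L glucose, and the acidification increase afterward, dividing each by vehicle. Require strong glycolytic suppression with unchanged respiration and viability, then confirm in screening medium. Quite possibly nothing will pass. If so, make glucose-free wells your reference, with add-back controls.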